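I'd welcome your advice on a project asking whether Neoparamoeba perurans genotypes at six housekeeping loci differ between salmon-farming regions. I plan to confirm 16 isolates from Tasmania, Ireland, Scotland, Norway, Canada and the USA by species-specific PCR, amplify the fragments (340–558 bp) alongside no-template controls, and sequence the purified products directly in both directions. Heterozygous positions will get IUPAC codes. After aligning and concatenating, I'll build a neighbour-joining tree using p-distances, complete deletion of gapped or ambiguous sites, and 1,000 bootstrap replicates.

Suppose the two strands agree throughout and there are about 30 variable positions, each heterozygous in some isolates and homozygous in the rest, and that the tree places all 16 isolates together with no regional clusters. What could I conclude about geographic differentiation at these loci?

Let's count what reaches the tree. Six fragments of 340–558 bp give us roughly 2,700 positions, of which about 30, or 1%, vary. Agreement between strands makes random base-calling error an unlikely explanation for them, so we have some potentially useful variation.

Now we follow those positions through the analysis. Each is heterozygous in at least one isolate, so each column contains an IUPAC code. Complete deletion removes a column from every isolate if even one has an ambiguous character there. We start with about 30 variable columns and delete the same 30, leaving only invariant sequence. All 120 pairwise distances are then zero, and 1,000 bootstrap replicates simply resample identical columns.

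Could that hide a strong pattern? Suppose every Tasmanian isolate is AA at a site, every Norwegian isolate is GG, and one Scottish isolate is AG. That single R erases a fixed regional difference. Switching to pairwise deletion would recover AA versus GG, but would still ignore AA versus AG, which may be most of our variation.

We can therefore conclude nothing about geographic differentiation from this tree, because it would be unresolved whether or not the regions differed. The sequences remain usable. We should score the 30 positions as genotypes and calculate an allele-sharing distance, for example 0 for matching genotypes, 0.5 for AA versus AG and 1 for AA versus GG, assuming diploid-like calls. Then we can rebuild the tree and compare within-region with between-region distances by permuting region labels among isolates. With only two or three isolates per region on average, and sites linked within six loci, we could detect strong structure, but a negative result would not exclude modest differentiation.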